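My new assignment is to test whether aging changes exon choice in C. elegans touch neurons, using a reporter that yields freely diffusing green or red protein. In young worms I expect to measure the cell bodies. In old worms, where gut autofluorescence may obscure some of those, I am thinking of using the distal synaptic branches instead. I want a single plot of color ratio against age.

Normally I would image whatever is clearest, but here that makes age inseparable from location. Reporters for mutually exclusive cacophony exons favor the dominant exon more in larval fly motor terminals than in cell bodies, possibly because their transcripts are selectively transported and translated locally. A similar shift in worms could pass for aging.

Mixing sites would require showing that they agree closely enough in the same identified neurons, in a few worms of each age, with matched, unsaturated settings. I will instead use the distal branches at every age and label the plot accordingly.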